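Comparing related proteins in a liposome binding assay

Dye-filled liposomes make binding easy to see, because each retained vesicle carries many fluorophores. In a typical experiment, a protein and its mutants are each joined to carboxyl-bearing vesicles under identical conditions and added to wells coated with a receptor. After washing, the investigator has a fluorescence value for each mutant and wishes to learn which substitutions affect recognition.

A fair comparison requires that every protein be held by the same point. EDC/sulfo-NHS chemistry instead uses whichever amines happen to react, and conserving the lysines does not conserve the outcome. Other substitutions probably shift both coupling yield and orientation, so a mutant that binds its receptor can appear dead. Raising the input is no dependable remedy. The following procedure defines the attachment.

1. Fuse an identical Avi-tag to parent and mutants at a terminus distant from the binding site.
2. Treat each protein at 100 µM with BirA for two hours at 30 °C in 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate. Remove all unreacted biotin.
3. Verify near-complete modification by SDS-PAGE shift, adding a threefold excess of neutravidin once the boiled sample has cooled.
4. Prepare and purify one stock of streptavidin liposomes, and preincubate a share with each protein.
5. Titrate from roughly 1–4 nM protein per 1 µM total lipid. As excess can weaken the signal, compare equimolar loadings that do not pass the peak.
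6. Measure every mutant's nonspecific binding on blocker alone.

Where tagging is impractical, two to five equivalents of NHS-biotin may recover some signal, but this labeling is still random, and differences need confirmation with free protein.

A negative result from random coupling establishes only that the conjugate did not bind detectably. It should prompt a measurement of bound protein, a comparison of size and zeta potential before and after coupling, and a polyclonal capture test. Feeble capture suggests sparse loading. A conjugate that is captured yet ignores the receptor may be misoriented or truly inactive, and defined attachment, SPR or BLI must decide.

The mechanism is unproven, and its generality beyond one protein family is unknown. Direct coupling remains appropriate for a single validated protein. With either attachment, liposomes measure avidity rather than affinity.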